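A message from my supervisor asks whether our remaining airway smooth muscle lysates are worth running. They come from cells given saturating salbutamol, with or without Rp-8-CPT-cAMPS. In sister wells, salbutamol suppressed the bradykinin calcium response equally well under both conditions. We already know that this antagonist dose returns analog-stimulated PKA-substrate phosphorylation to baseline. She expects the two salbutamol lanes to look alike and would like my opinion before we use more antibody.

I think we should run them, and I expect the antagonist lane to be fainter, though still above baseline. Identical calcium suppression only tells me that enough PKA remained active to do that particular job. A small pool with cAMP to spare could manage it while phosphorylation declines elsewhere, and the antibody will see that wider decline. I would not predict complete loss from the analog control either, since cAMP made after strong receptor stimulation may compete more effectively with the antagonist.

I will check that the analog and salbutamol give comparable bands on their own. After correcting for loading, I will call the salbutamol increase over basal C and the increase with antagonist I, and report 1 − I/C.

I will also ask for calcium measurements across a full salbutamol range. A rightward shift of a few-fold would have been invisible at our saturating dose. My expectation comes from limited evidence in vascular muscle, so matched phosphorylation and calcium curves will show how well it holds in airway cells.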